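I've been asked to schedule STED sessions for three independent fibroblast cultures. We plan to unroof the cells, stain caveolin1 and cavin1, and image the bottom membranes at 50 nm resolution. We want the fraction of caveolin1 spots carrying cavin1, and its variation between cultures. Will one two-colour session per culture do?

I'll be reading membership from overlap, and that can credit a structure with whatever lies against it. Stray cells on top of an epithelial sheet get counted as part of it in flattened images, inflating a rare positive signal. Here the neighbours would be clathrin-coated structures, whose proteins can overlap up to about a fifth of caveolae and still beat a randomization test.

To mislead me, though, the borrowed signal would have to be a large share of the total. Cavin1 is an established part of the caveolar coat, and marks over 90% of caveolin1 spots in fibroblasts. This is far from the weak overlap that needs a clathrin stain to interpret it.

So I'll book three two-colour sessions. I'll score each caveolin1 spot for above-background cavin1 within about 75 nm of its centre, calculate one fraction per culture, and report their mean and spread.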